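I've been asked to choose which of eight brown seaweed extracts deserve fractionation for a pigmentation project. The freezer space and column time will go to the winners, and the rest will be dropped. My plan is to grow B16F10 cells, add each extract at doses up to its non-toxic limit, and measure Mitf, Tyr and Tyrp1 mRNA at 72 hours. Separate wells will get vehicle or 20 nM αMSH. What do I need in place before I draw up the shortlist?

My extract wells contain neither keratinocytes nor αMSH. Under those conditions, a melanogenic extract can leave all three transcripts flat while the positive control works, yet raise them alongside a little αMSH. I could discard a useful seaweed.

I'll therefore retest every negative at its top dose with 0.2 nM αMSH, comparing it with that αMSH dose alone at 72 hours. If the αMSH does anything by itself, I'll lower it. Extracts that respond only in combination make my shortlist as "active with priming", and the remainder get a keratinocyte co-culture test before I drop them.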